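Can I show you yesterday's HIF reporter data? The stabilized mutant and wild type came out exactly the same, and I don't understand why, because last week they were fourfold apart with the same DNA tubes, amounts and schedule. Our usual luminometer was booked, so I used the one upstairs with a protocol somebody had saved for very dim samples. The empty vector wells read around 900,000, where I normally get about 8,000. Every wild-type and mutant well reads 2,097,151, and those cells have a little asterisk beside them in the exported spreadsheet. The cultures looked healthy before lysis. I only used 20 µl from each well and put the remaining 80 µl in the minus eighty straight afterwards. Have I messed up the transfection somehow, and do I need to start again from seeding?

Your transfection is probably fine, and you shouldn't need to reseed. The luminometer was saturated: 2,097,151 is the largest number a 21-bit counter can hold, and the asterisks almost certainly flag overflow. The dim-sample protocol raised your readings about a hundredfold, so wild type and mutant both hit the ceiling.

Thaw your saved lysates, bring them to room temperature, mix, and read 20 µl with fresh substrate on your usual machine. If you have to go upstairs, lower the gain or integration time until a mutant sample is comfortably in range, and check that a twofold dilution halves its signal.

Then reread everything, including the empty vector and any Renilla control, at those settings. There's a good chance your fourfold difference is still there.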